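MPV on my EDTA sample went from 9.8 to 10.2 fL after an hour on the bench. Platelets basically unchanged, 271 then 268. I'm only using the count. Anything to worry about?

No, there's nothing to worry about. Platelets swell in EDTA, particularly over the first hour or two, so a rise of 0.4 fL is expected. They get slightly bigger, but their number stays the same. The difference between 271 and 268 is about 1%, well within normal analyzer repeatability, so use the count as it is.

Keep the tubes at room temperature, mix by gentle inversion just before running, and count them the same day, ideally within four to six hours. If you ever want to use MPV as well, standardize the time between collection and analysis.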